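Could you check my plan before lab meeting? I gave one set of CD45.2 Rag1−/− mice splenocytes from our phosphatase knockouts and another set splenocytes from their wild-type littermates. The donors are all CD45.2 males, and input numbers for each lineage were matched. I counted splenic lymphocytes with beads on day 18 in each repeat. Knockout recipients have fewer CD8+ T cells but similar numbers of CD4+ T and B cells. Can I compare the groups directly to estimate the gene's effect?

Yes, you can. A CD8-only shortfall can mislead when CD45.2 mutants compete against CD45.1 cells, whose CD8+ population may dominate in these hosts regardless of the mutation. Your donors are littermates carrying the same marker, so that explanation does not apply, and your wild-type group is already the proper reference. Compare log-transformed counts between genotypes for each lineage, blocking by experiment and accounting for shared donors. Report fold differences with confidence intervals. Describe a supported deficit as reduced CD8+ recovery, since counts alone do not distinguish division, survival and homing.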